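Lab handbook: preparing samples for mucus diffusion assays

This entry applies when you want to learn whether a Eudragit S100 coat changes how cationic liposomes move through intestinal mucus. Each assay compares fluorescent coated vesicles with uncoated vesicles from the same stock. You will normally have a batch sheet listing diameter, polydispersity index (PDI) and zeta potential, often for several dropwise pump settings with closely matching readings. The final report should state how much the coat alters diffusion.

Mucus can trap clusters because of their size, so aggregation during coating can be mistaken for an effect of the surface. Complete these steps first, giving most attention to step 3.

1. Record size, PDI and zeta potential before coating. Coated batches that match one another may all be far above this reference.

2. Set 1 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, stirring at 1000 rpm on ice. Prepare one vial per batch. Putting vesicles into polymer keeps the polymer in excess from the outset.

3. Deliver 1 mL of liposomes (5 mM lipid) at 10 µL/s, at 250 µL/s or in one brisk stroke, making replicates of each. Stir for 30 minutes. Dividing volume by rate gives 100 and 4 seconds for the pumped additions. Dropwise settings alone can agree because they all aggregate. The likely explanation is that a long feed mixes already negative vesicles with still positive ones, whereas a brief feed lets them switch together and repel.

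4. Choose the delivery with reproducibly lowest size and PDI. Treat rate as irrelevant only when the single stroke is no better. Do not rank by zeta potential, which confirms adsorption but hardly tracks rate. Repeat this check for new formulations, because the supporting evidence covers only one.

5. If the particles remain large, raise the stirring speed, lower the lipid concentration or use more highly charged vesicles. Separately, try a weaker and a stronger polymer solution. Scarce polymer promotes clumping, but a richer solution is not necessarily better.

6. View the chosen sample by electron microscopy, since clusters can persist at low PDI.

7. Run the diffusion assay and report both samples' diameters, so that readers can judge whether size contributed. For larger batches, keep delivery brief and make sure mixing keeps up.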